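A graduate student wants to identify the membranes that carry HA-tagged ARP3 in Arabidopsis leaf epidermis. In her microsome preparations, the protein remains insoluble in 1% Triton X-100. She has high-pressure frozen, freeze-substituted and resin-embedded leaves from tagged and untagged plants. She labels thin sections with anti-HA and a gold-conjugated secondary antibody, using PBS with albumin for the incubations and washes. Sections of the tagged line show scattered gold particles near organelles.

**1. When should sparse ARP2/3 labeling raise concern about detergent extraction?**

The concern arises when leaf cells are fixed with aldehydes and then permeabilized with detergent. The complex can escape under those conditions even if it is Triton-insoluble in microsomes. The remedy there is treatment with the crosslinker MBS ahead of the aldehydes and again together with them, which makes dilute Triton usable.

**2. Does this student need that treatment?**

She does not. Her protein was immobilized by freezing and then embedded in resin, and her labeling solutions contain no detergent. Sectioning exposes the epitopes, so the permeabilization step responsible for the loss never occurs. Modest labeling is normal because antibodies reach mainly the epitopes at the section surface.

**3. How should she proceed?**

She should continue with standard immunogold analysis. That means labeling tagged and untagged sections together, including a control without primary antibody, and sampling fields systematically from several plants. She can then count particles per unit membrane length for each organelle and accept enrichment that reproducibly exceeds the untagged background.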